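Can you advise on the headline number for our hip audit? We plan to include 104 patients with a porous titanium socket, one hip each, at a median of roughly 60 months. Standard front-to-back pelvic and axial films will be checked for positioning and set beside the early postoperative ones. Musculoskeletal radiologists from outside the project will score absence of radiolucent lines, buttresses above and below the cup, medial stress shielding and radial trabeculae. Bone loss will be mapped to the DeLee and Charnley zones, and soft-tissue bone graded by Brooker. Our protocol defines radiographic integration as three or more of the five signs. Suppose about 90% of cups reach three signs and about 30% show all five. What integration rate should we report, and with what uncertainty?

These five signs, the Moore criteria, infer fixation from the way bone responds to a bonded cup. Load passing through the shell builds buttresses and radial trabeculae and unloads the medial bone, while a stable interface stays free of lucent lines. Well-fixed cups often lack one or two signs, which is why the threshold is three.

Reading by eye does involve judgement, particularly for trabeculae and stress shielding. To change your headline materially, though, disagreements would have to move many cups across the line between two and three signs, mostly in one direction. Disputes between three, four and five change nothing, and each net reclassification shifts the rate by only about one percentage point. With independent specialists, positioning checks, baseline films and a preset threshold, I would expect a few such cases to leave the conclusion intact.

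Report radiographic integration of about 90%, with a 95% confidence interval of roughly 83 to 95%. For example: “At a median of 60 months, 94 of 104 cups (90%; Wilson 95% CI 83–95%) showed at least three of five signs of osseointegration.” Substitute your actual count. With one hip per patient, this ordinary binomial interval is appropriate for the sampling uncertainty.

Give the 30% with all five signs (roughly 22 to 39%) as a secondary finding. Describe the remaining ten or so cups as not meeting the radiographic criterion, which does not by itself mean they are loose.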